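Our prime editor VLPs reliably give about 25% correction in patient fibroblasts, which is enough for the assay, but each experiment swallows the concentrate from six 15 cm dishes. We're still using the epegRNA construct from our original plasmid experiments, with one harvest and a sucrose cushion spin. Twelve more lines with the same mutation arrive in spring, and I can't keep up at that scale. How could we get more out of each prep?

My best bet is that your particles are short of epegRNA. A guide that works by transfection can package poorly, leaving much of the editor empty. I'd work in this order:

1. Check guide loading. Transfect cells with epegRNA plasmid or empty vector, then give a low VLP dose the next day. A large boost points to guide shortage.
2. If so, recruit the guide actively, using an MS2-tagged epegRNA with Gag-MCP-Pol, or the aptamer matching your system. Compare two or three plasmid ratios in six-well plates.
3. Check the spacer for an extra 5′ G added for U6. Transfection often tolerates it, but in VLPs it can cut editing severalfold at some targets, probably partly through poorer loading. If it's there, compare your guide with the native 20-mer and a 20-mer with G replacing the first base.
4. Use fewer particles. Treat fibroblasts in 48-well plates in minimal volume, try spinning at 800 g for 45 minutes, and expand afterwards.
5. Harvest at both 48 and 72 hours, pooling if the second collection is active.
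6. Check recovery by testing equivalent fractions of supernatant and concentrate. If you lose over half the activity, soften pellets overnight at 4 °C or try PEG precipitation.

Judge each change by the dish equivalents needed to reach 25%. Titrate your current prep first, since you may already be dosing on the plateau.

If extra guide doesn't help, try a nicking guide or silent edits that evade mismatch repair. All twelve lines share the mutation, so you can optimise once, then freeze one pooled batch in single-use aliquots at −80 °C before spring.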